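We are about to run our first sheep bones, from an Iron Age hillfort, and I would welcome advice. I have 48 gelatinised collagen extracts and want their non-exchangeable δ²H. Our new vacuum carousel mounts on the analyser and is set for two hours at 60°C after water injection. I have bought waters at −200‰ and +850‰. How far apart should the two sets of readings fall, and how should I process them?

Plan on a gap of 60–65‰, corresponding to about 6% exchangeable hydrogen. Anything around 5–10% is ordinary. Avoid scaling down from the well-known 17–25%, since it mainly describes offline procedures, in which samples may pick up moisture again. Not every lab finds the same, so treat your opening run as a test of this forecast.

1. Weigh two 0.3–0.4 mg aliquots per sheep into silver. Add open keratin standards, caffeine and sealed reference waters.
2. Flush at 200 mL/min for at least 20 minutes, evacuate, and give each batch one water at your current settings.
3. Remove leftover vapour and analyse over chromium at 1100°C, keeping air out.
4. For each sheep, find f = (δheavy − δlight) / (1050α). Say which fractionation factor α you chose, such as 1.08.
5. Compute δex = α(δwater + 1000) − 1000, and report (δmeasured − f × δex) / (1 − f).

If the standards are on target and repeat to about 2.5‰, accept 5–6% without extending the equilibration. Inspect the water delivery if f approaches zero, and suspect dampness or contamination if it is well over 11%.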